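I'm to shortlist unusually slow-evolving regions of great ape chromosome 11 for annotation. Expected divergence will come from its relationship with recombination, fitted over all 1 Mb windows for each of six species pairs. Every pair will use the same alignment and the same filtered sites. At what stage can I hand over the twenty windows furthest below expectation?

The obvious worry is unequal coverage between pairs, but they all share the same sites.

What bothers me is fitting one baseline across regions that may have opposing trends, since only their net effect survives. Enzyme assays probably suffer similarly when a shape change brightens a fluorescent probe while product release dims it, concealing a real step.

Here the fast-diverging, highly recombining ends tilt the fit upward. Ordinary high-recombination interior windows could then look exceptionally slow and crowd my shortlist.

Without the ends, the covariance can actually be negative and decline with split time, perhaps through purifying selection. Other labs get mixed results, so the handover must wait for my own check. I'll plot divergence by position, compare middle-half and whole-chromosome covariances against split time, and vary the cutoff. If the signs consistently differ, I'll give the interior its own baseline and rank the ends separately before sending the list.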